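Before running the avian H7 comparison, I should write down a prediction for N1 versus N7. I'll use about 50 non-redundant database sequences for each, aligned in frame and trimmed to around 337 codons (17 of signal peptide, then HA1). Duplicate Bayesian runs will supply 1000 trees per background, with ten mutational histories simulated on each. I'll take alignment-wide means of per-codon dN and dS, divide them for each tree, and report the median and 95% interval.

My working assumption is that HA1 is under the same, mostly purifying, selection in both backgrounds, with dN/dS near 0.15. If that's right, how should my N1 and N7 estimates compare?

The alignment includes 17 signal-peptide codons, which usually tolerate more amino acid change than mature HA1 and could raise the average. They make up only 5% of the sites, though. If their dN/dS were 0.5 and the rest 0.15, with similar synonymous rates, the overall figure would be roughly 0.17. Even complete neutrality would give only about 0.19. Both backgrounds include the same region, so any small lift is shared and should not separate them. I can leave it in.

Averaging dN and dS before dividing also keeps codons with few synonymous changes from dominating. If one background has a longer tree, it will accumulate more of both kinds of change, mainly improving precision.

My prediction is that N1 and N7 will give similar medians, around 0.15 or slightly above, with overlapping 95% intervals lying well below 1. The medians need not match exactly, since each set samples a finite number of substitutions, but the interval for their difference should usually include zero.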